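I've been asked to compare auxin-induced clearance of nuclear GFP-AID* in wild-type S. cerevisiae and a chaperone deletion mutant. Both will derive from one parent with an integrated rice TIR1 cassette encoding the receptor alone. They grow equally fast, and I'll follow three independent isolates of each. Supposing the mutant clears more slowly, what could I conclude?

Dilution by growth is the standard objection, but the growth rates match.

I would be attributing a speed difference to genotype, which goes wrong if the tools differ too. In this yeast, fusing Skp1 to TIR1 inexplicably stretches nuclear clearance from about 20 minutes to about 120, while preventing a basal loss of roughly 30%. Anyone trusting the assembly argument or the fission yeast precedent could mistake that delay for biology.

For that to mislead me, my strains would need different receptors, and both inherit the same unfused one. I'll plot F(t)/F(0) and compare half-times as usual. A consistent delay would mean that the deletion slows auxin-induced clearance, whether directly or indirectly.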